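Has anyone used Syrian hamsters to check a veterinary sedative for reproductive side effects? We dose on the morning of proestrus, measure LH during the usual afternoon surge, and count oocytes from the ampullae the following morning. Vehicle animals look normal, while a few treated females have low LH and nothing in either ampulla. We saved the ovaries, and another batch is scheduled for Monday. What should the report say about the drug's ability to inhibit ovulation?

For now, say that those females had no detected surge within the sampling window and no ampullary oocytes. Normally timed ovulation was disrupted, but it could have been advanced, delayed or blocked. Oocytes leave the ampulla as time passes, so an early ovulation can give exactly your result. Check the saved ovaries for fresh corpora lutea.

On Monday's batch, take each oviduct whole, with the ovary and a stub of uterus. Make sure vehicle animals have cumulus masses in their ampullae at your collection time. For every empty ampulla, work along the entire oviduct with fine needles in buffered saline, noting the number and location of oocytes and any damage. Oocytes beyond the ampulla point toward early release. Only an animal with both tubes fully searched and empty belongs under "no ovulation detected by collection." Keep LH status in its own column.

This concern rests on limited observations in stressed mice, and your sedative may not advance anything in hamsters. If downstream oocytes do turn up, an earlier collection in additional animals will test the timing.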